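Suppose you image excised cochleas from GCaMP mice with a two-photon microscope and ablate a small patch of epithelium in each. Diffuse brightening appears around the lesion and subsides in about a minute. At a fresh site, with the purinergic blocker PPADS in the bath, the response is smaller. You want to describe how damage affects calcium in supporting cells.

**What would a quick conclusion of "purinergic calcium wave" get wrong?** It credits all the light to GCaMP. Indicator-free epithelium can also brighten, with similar duration and PPADS sensitivity.

**Which experiment separates the two?** Ablate several indicator-negative littermates under identical conditions, with and without PPADS. Their signal is intermittent and its relative size is unestablished, so measure it yourself.

**When is the calcium interpretation justified?** The brightening must follow expressing cells, and both its ΔF (fluorescence minus baseline) and its reduction by PPADS must clearly exceed those in negative tissue.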